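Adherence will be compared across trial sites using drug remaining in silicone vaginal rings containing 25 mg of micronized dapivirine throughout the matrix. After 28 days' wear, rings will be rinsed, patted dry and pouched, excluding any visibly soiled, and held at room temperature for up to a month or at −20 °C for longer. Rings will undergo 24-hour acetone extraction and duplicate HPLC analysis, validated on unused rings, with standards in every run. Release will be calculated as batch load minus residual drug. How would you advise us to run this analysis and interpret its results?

I start with the size of the signal. A 25 mg dapivirine ring releases only about 4 mg over 28 days of continuous wear, so I am subtracting two similar numbers. A 2% error in load or recovery is roughly 0.5 mg, or an eighth of the expected release. That blurs individual results, but should still separate unworn from consistently worn rings and allow site averages to be compared, provided batch and run offsets do not track site.

Next I wonder whether traces of blood or vaginal fluid could lower recovery, since validation used clean rings. To mimic even 1 mg of release, they would have to trap or destroy about 5% of the remaining drug. That seems implausible for a rinsed surface film. Dapivirine is stable, most of it lies within the silicone, and acetone swells the matrix and denatures proteins. I would expect little loss under either storage condition, and re-extracting a few worn rings would cheaply confirm complete extraction.

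I also consider the exclusion of soiled rings, which have probably been worn. Removing many more at one site could understate its adherence, but a few exclusions would barely move the mean. I would apply one definition everywhere and report the counts.

So I would run the analysis as planned, using each batch's measured load, mixing sites within HPLC runs and including unused rings from the same batches. I would expect roughly 21 mg remaining after consistent use and nearly 25 mg after non-use, treating release below roughly 1 mg as little or no wear, subject to the scatter in those controls. Sites with clearly lower release can reasonably be read as having lower adherence. I would compare both mean release and the proportion of apparently unused rings, without converting individual values into exact days worn, because release varies among women and slows over time.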